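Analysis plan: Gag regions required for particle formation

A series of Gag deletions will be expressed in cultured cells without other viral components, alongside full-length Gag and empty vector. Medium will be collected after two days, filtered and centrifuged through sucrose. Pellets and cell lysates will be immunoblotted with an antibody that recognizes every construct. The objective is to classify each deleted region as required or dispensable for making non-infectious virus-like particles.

Classify no region as dispensable until electron microscopy shows that its deletion mutant makes particles. Assembly-defective Gag can pellet abundantly, probably on shed membrane, so even a Coomassie-visible band is insufficient. Because the frequency of this error is unknown, we will image every mutant, including those released normally.

Cells from independent transfections will be fixed at harvest, thin-sectioned and compared with the full-length control for spherical buds and free shells of roughly 100 nm. Where bands and images conflict, pellets will also be imaged. Any band lacking images will be reported as "pelletable Gag, particle formation undetermined."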